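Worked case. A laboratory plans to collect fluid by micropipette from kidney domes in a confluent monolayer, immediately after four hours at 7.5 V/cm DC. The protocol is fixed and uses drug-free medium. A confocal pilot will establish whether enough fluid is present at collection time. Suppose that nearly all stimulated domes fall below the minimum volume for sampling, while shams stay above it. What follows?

The treatment reaches both the reservoirs and the sheet around them. Where it can move that sheet, lost volume need not mean outward pumping. Indeed, kidney domes deflate as the monolayer migrates in a field, probably through rim failure, and inflate when migration is stalled. A claim about transport would require partial PI3K inhibition and domes in stationary regions.

This pilot, though, asks only how much fluid is left under a fixed protocol. Migration may well cause the loss, but a dome is equally unusable however it emptied. Stalling the cells would describe a preparation that nobody intends to sample.

The straightforward reading stands. Measure final volumes in independent cultures, compare them with the sampling minimum, and conclude that this protocol leaves too little fluid in most domes.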